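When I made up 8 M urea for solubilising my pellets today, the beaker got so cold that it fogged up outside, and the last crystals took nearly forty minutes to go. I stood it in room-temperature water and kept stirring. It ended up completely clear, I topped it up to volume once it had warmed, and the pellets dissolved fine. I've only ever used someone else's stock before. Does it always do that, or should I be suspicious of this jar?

Yes, it always does that, and nothing you describe makes the jar suspect. Urea absorbs a lot of heat as it dissolves, and at 8 M you are dissolving about 480 g per litre, enough to chill the beaker until moisture condenses on it. The cold also lowers its solubility, so the last crystals linger until the solution warms up again. Forty minutes is quite ordinary. Standing it in water and topping up once it had warmed was exactly right, so carry on with your solubilised pellets.

Next time, you can speed things up with a bath at 25 to 30 °C, changing the water as it cools. Start with only about half the final volume of liquid, because the urea itself takes up over a third. For 100 mL, that means 48 g into roughly 50 mL of water plus your concentrated buffer stock. Set the pH once it is back at room temperature, particularly with Tris, whose pH shifts noticeably with temperature.

Avoid heating it much beyond that, and never autoclave it. Urea in solution slowly forms cyanate, which can carbamylate your protein's lysines and N terminus, and heat speeds this up. For the same reason, it is best made on the day or frozen in single-use aliquots. If crystals appear in the cold or after thawing, just bring it to room temperature and mix until they have all gone before taking any out.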